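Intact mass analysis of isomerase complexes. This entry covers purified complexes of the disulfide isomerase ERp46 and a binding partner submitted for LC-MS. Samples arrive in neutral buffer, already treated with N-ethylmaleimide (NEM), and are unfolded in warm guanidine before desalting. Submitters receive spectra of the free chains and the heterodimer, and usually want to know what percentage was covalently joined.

Analysts usually compare heterodimer and free-chain signals, but most links may already have broken. A buried resolving cysteine can apparently evade even prolonged NEM treatment and cleave the bond during unfolding.

1. Obtain the co-purification ratio from a reducing gel, because it is independent of bond survival.
2. Request alanine mutants of each active site's second cysteine, since the effect needs checking for ERp46. Much more heterodimer, with wild-type gel mobility, implicates that residue.
3. Label wild-type linkage a minimum and attach both checks, because mutants can overstate occupancy.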